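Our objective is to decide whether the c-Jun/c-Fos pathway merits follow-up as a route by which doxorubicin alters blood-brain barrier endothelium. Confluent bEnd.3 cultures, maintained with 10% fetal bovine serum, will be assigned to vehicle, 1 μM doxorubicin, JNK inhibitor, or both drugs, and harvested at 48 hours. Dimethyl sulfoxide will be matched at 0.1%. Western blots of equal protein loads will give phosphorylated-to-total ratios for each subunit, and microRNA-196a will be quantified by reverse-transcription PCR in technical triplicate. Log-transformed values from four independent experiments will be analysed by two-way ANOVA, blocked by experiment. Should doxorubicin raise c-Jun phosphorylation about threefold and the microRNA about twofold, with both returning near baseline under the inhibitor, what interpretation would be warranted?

Your treated and control cultures share solvent, serum and time in culture, but they may differ in how many cells are dying. Doxorubicin at 1 μM for 48 hours can cause apoptosis, and JNK inhibition can reduce it, so reversal by the inhibitor does not by itself exclude that explanation. However, confluent endothelium divides little and is generally less vulnerable than growing cells, detached cells are mostly lost on washing, and equal loading corrects for simple cell loss. If a tenth of the harvested cells were dying, they would need roughly twenty times the normal c-Jun phosphorylation and eleven times the microRNA to produce your averages alone. That is unlikely with a largely intact monolayer, so note its condition at harvest. Even a contribution from JNK-driven injury would be relevant to your question.

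The denominators also deserve a look, since doxorubicin need not leave them unchanged. Activated c-Jun promotes its own expression, so total c-Jun is more likely to rise than fall, making your ratio understate the increase in phosphorylated protein. For the microRNA, the reference RNA would have to halve with doxorubicin and recover with the inhibitor to create the whole pattern. That is improbable, and it would show as a shift of about one cycle in your raw reference Ct values at equal RNA input.

If the interaction term supports the reversal and the inhibitor alone has little effect, you can conclude that doxorubicin activates JNK/c-Jun signalling in these cells and that the rise in microRNA-196a probably depends on JNK activity. The pathway merits follow-up. The result does not yet establish a role for c-Fos, direct control of the microRNA by c-Jun, or altered barrier function. I would next use c-Jun knockdown, which also tests the inhibitor's specificity, with an earlier time point and measurements of viability and permeability.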